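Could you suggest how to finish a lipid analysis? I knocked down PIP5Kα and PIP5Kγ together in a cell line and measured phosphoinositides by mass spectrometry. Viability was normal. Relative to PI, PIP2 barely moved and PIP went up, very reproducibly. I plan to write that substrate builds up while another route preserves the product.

Hold that sentence until you know PI was stable. Losing both kinases can deplete PI even in healthy cells, and a shrinking denominator makes lost PIP2 look preserved and constant PIP look increased, however reproducibly. Compare PI over its internal standard between equally seeded groups, allowing for cell number. If the confidence interval permits a consequential drop, normalize the standard-corrected lipids to counts or protein instead. These may scatter too much to answer the question. In that case, write "undetermined" and move to a half-hour PIP5K inhibitor dose series, verifying PI there too.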